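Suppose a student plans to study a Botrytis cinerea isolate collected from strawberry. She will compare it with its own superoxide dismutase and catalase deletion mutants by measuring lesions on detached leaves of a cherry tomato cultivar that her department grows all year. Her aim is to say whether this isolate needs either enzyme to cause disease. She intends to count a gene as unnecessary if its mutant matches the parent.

Question 1. Why might matching lesions mislead her?

Answer. In the laboratory strain B05.10, mutants that detoxify reactive oxygen poorly can appear almost fully virulent on detached tomato despite clear defects on attached bean, Nicotiana benthamiana and Arabidopsis. This applies mainly to strains without SOD1. It has not been settled whether the host or the detachment accounts for it. Her isolate and cultivar may behave differently, but the B05.10 pattern is good reason to distrust a negative from one assay.

Question 2. What experiment should she start with?

Answer. She should infect detached tomato and attached leaves of the other three hosts simultaneously, with the parent and both mutants. The B05.10 conditions are her starting point, once she confirms that her parent forms measurable lesions under them.

They call for three runs, five plants of each host, and three or more inoculations per plant and strain, using ungerminated conidia at 100,000/mL. Bean and tomato take 20 µL droplets in Gamborg's B5 with 25 mM glucose. Arabidopsis takes B5 with 50 mM glucose and 0.3% agar. N. benthamiana takes spore-bearing water-agar plugs placed over 10 µL of the bean medium. She should score at 60 hours, fit a strain × host interaction, and examine each mutant's difference from its parent host by host.

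Question 3. When could she go back to using only the convenient assay?

Answer. She must first check it in her own material. She should inoculate her parent and mutants on attached and detached leaves of same-age cherry tomato plants, and on attached bean, with one spore batch per strain and identical droplets. B05.10 and its sod1 mutant provide a reference pair with a known defect on bean. She can keep detached leaves for any mutant whose defect shows equally well on them. For a mutant that looks normal there, she should let attached leaves of several hosts decide whether the gene is needed.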